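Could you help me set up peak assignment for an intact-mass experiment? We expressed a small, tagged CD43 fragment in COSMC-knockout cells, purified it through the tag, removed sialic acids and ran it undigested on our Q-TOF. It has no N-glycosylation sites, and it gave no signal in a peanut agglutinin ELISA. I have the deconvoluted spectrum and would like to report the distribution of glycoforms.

The usual assignment counts only Tn steps of 203.0794 Da, which overlooks any surviving core 1. COSMC is a chaperone, so your cells retain the synthase gene and may make traces that ELISA misses.

Fit each peak as protein mass + 203.0794a + 365.1322b, where a counts Tn and b counts Hex1HexNAc1. Findings vary between laboratories, so inspect your own ladder for satellites 162.0528 Da above the all-Tn peaks, then confirm them by glycopeptide fragmentation. Should you require protein without core 1, express it in a C1GALT1 knockout and measure again.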